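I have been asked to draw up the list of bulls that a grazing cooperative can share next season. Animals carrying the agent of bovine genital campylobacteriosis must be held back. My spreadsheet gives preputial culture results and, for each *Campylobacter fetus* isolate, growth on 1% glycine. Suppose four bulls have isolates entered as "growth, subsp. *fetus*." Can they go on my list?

Clearing those four straight away could send a carrier into several herds. Subsp. *venerealis*, intermedius included, can grow on 1% glycine, so I must read those entries as presumptive. The evidence is too slight to tell me the odds.

I need the isolates tested for ISCfe1, which indicates *venerealis* with occasional exceptions, and any conflicts resolved by genome phylogeny. With plates alone, I would request a glycine series checked against genotyped controls on the laboratory's medium, initially requiring growth above 1.1% for *fetus*. That rule is unproven, though. All four stay off my list pending genetic results.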